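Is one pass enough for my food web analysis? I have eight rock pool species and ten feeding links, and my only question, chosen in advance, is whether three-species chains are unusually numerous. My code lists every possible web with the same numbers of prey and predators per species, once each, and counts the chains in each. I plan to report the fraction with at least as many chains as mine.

Yes, that fraction is your exact p-value. Independent reruns matter when comparison webs are sampled by successive edge swaps, since neighboring samples can be so alike that significance varies widely between runs. You list every eligible web once, so you have the complete null distribution, and another pass would return the same answer. You also count chains directly, so there is no shifting subgraph total in a denominator to change the meaning. Go ahead and report the observed count, the mean across webs, the number of webs and your fraction.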